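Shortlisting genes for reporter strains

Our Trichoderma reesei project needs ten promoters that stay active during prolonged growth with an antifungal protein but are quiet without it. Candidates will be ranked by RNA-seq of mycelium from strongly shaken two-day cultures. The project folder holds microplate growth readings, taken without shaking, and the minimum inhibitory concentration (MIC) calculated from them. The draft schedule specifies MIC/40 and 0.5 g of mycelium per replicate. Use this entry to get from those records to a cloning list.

A hurried shortlist could contain promoters that merely mark young, stunted mycelium, if there is any mycelium to sequence. With dosing at inoculation and strong shaking, growth can fail at about a sixtieth of the static MIC, and around a twentieth of normal biomass may remain at MIC/130. More nutrients and more conidia do not reliably prevent this, so the scheduled MIC/40 must be tested first.

1. Match the exposure to the reporter's job. Prolonged growth with the protein calls for dosing at inoculation. A one- to three-hour treatment of pregrown mycelium suits acute reporters, but cannot substitute here, because genes induced briefly may be repressed under continuous exposure.

2. Rehearse with the final vessel, volume, shaking, medium, inoculum and harvest time. It is not known which difference between formats shifts the potency, so none can safely be ignored.

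3. Cover MIC/16 to about MIC/1,000 in twofold steps, alongside an untreated culture. Widen the range in either direction until it brackets partial growth. Support for the shift is limited to one protein and fungus, and ours may differ.

4. Choose the dose by weighing mycelium. Look for repeatable inhibition with a workable harvest, since one step upward may leave nothing. When growth fails, reduce the dose, as additional flasks would also be empty.

5. Set flasks per replicate to 0.5 g divided by the measured treated yield, rounded up. A yield of 0.08 g, for example, would require seven.

6. Check the production run's treated-to-control biomass ratio against the rehearsal before sequencing. A mismatch means that the samples do not represent the inhibition you selected.

7. Rank the induced genes with that ratio in view. If growth was severely reduced, mark the candidates as provisional, because developmental delay may explain part of their expression.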